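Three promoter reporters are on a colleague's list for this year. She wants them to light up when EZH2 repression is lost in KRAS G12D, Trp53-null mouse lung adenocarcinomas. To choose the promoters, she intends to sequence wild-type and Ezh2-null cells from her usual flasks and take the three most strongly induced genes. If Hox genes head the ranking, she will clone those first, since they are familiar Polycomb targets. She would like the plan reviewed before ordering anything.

The step to change is the source of the ranking. In this cancer, Ezh2 deletion induces Hox genes in monolayers but leaves them silent in tumoroids and tumors, and many expression signatures move in opposite directions. She could spend months building reporters from genes that do not respond in the animal. Some responses do carry over, Foxp2 among them, but flask data alone cannot tell her which.

She should choose the genes as follows.

1. Grow wild-type and null tumoroids, which resemble tumors better although they are harder to expand. Start with roughly 5000 cells per 24-well Transwell insert in a 1:1 mixture of supplemented DMEM/F-12 and growth factor-reduced Matrigel.
2. Replace the 500 µL of medium in the lower chamber every other day for 10–14 days, and confirm excision by PCR.
3. Sequence RNA from the tumoroids and from freshly sorted tumor cells of both genotypes, comparing null with wild type separately in each material. Use Foxp2 as the positive control, and expect Hox to stay off.
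4. Take the genes that rise in both comparisons at log fold change above 0.5 and FDR below 0.05. This overlap matters most, and it will hold only a handful.
5. Keep those that lose at least half their H3K27me3 by spike-in-normalized ChIP.
6. Restore wild-type or catalytically inactive EZH2 in null cells. A gene repressed through catalysis should fall again only with the active enzyme.

My recommendation is to replace the flask sequencing with these two comparisons, assign the first reporter to Foxp2, and fill the other two slots only with genes that pass these steps.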